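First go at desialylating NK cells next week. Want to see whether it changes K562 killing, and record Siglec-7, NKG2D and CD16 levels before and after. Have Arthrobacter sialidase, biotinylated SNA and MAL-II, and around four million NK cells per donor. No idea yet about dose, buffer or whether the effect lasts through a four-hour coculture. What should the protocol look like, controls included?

I'd treat for 30 minutes, wash and go straight into coculture. Sialic acid returns over hours to days, so much of the effect should last.

1. Rest the cells overnight, keeping any IL-2 constant. On your first donor, try 0, 10, 30 and 100 mU/mL on 100,000 cells each, checking your supplier's unit definition. Take the lowest dose giving maximal lectin loss with good viability.
2. Treat 1.2 million cells at five million per mL in serum-free RPMI or HBSS at 37°C, using 100 mU/mL if unsure. Run a matched mock and a smaller heat-inactivated enzyme control.
3. Wash three times, since carryover would strip the K562 too.
4. Stain 50,000 cells per well at zero and four hours. Use each lectin separately, at around 1 µg/mL SNA or 5 µg/mL MAL-II, without serum and with a streptavidin-only control. Stain receptors separately, with viability dye and FMOs.
5. Coculture with 10,000 dye-labelled K562 at 5:1, 2.5:1 and 1.25:1 in triplicate, then measure dead targets. Include targets alone and a killed control, and compare within at least three donors.

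Expect any killing change to be modest. Freeing Siglec-7 from cis ligands could even increase inhibition, and brighter staining may just reflect epitope access. That may depend on the antibody, so check any rise with a second clone in a separate well before calling it more receptor. Desialylated K562 make a useful extra arm. If lectin binding rebounds, shorten the coculture to two hours.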